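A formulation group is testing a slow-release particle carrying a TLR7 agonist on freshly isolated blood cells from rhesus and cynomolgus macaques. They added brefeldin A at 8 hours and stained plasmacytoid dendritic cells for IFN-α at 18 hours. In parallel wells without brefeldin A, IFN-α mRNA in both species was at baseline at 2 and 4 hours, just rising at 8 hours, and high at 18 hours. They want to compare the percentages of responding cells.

A cell's fluorescence comes from cytokine made after secretion stops. Let p(t) be its production rate, b the block time, and H the harvest time. Ignoring degradation and leakage, the retained amount is R = ∫ p(t) dt from b to H, and the lost amount is L = ∫ p(t) dt from 0 to b. The cell scores positive when R exceeds the detection threshold.

Responders are therefore missed when L takes most of the total. That can happen with an early, brief burst, such as the sooty mangabey response to inactivated SIV, which calls for a block at about 2 hours.

Here, transcription is only beginning at 8 hours in both species. Protein follows mRNA, so L is close to zero and R contains nearly all production up to harvest. An earlier block would have little extra to trap and might interfere with induction.

The group should keep the 8-hour block. For each animal, they should gate live plasmacytoid dendritic cells, calculate 100 × positive cells / gated cells, and subtract the negative control percentage. They can then compare the species as responders by 18 hours.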